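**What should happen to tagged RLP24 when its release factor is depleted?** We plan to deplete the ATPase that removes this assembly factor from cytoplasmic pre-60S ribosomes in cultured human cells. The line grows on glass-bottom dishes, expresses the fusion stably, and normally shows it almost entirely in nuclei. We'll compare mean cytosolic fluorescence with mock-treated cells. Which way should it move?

**Best answer**

A tagged substrate reports free and particle-bound molecules together, and such a sum can disguise retention if the free share is large enough to swamp or offset it. The Arabidopsis equivalent, RPL24C-YFP, is strongly cytosolic from the outset, and that signal falls after a block for reasons not yet understood. Plant workers therefore need a normally nucleolar reporter, YFP-NOG1-1, with biochemical confirmation.

Your fusion starts almost entirely nuclear, so there is little cytosolic signal to hide a gain. Human cells with this distribution are a setting where tagging the substrate works. Expect cytosolic fluorescence to rise as exported particles fail to give up RLP24. Image both groups with the same settings, subtract background, and score the increase as planned.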